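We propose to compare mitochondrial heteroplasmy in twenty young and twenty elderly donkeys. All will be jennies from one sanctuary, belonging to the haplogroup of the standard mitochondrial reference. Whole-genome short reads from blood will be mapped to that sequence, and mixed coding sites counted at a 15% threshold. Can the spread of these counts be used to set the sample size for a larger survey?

Reviewer's comment: The calculation rests on counts made against a single standard, so I asked whether it suits some animals better than others. When subjects differ in a side property that feeds a score, both the spread and the group difference can mislead. In ribosome work, an extended protein chain can take up less label than a compact one and so seem more deeply buried, possibly because outside structure shields it.

For heteroplasmy, the side property is ancestry. Donkeys from a deep maternal lineage other than the reference's acquire false mixed sites, which would distort a variance estimate. That requires such animals to be in the sample, however, and both age groups here belong to the reference's own haplogroup. The mapping is already matched. Count as proposed, and use the spread to size a survey of the same population.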